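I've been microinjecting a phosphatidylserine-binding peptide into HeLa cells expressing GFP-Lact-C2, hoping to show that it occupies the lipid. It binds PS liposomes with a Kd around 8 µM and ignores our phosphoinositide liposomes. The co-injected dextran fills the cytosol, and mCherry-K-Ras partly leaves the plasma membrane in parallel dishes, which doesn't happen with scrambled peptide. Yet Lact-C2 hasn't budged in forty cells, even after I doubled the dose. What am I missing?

Your peptide is probably too weak a competitor for Lact-C2, which binds PS membranes with submicromolar affinity. Injection dilutes it roughly ten- to twentyfold, and PS is abundant enough to accommodate both, so doubling the dose may do little. K-Ras depends on overall surface charge and can respond to partial masking.

I'd separate the possibilities this way:

- To test competition, titrate peptide against Lact-C2 on liposomes containing 20% PS. If displacement needs more than your estimated cytosolic concentration, stop injecting for that readout.
- To test occupancy, reverse the experiment. Inject a little fluorescent peptide and see whether excess Lact-C2, but not its nonbinding mutant, reduces membrane enrichment. Use confocal imaging and normalize to dextran, since the rim may be faint.
- To check for an indirect effect, repeat with K-Ras S181A, because PKC phosphorylation also releases K-Ras. Calcium and calmodulin can too, so compare calcium signals after active and scrambled peptide.

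I'd start with the labeled peptide, after confirming that it still binds liposomes. If Lact-C2 can't mask enough PS, lower plasma membrane PS by knocking down ORP5 and ORP8. If there is no measurable rim, try FRET between the peptide and a membrane-anchored fluorophore, with the same depletion control. For now, your K-Ras result is consistent with PS occupancy but doesn't prove it.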